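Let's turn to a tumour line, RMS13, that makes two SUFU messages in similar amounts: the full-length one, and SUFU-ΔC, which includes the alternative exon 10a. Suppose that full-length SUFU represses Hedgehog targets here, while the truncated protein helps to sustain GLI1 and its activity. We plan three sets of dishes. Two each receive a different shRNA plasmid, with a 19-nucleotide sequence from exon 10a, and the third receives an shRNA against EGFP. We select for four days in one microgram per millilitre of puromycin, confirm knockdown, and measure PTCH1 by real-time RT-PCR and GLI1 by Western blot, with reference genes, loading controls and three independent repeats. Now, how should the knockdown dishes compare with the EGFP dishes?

The first thing to settle is whether your hairpins could also lower full-length SUFU, since both messages come from one gene. That would matter, because losing the repressor would push signalling up and could mask the effect of losing the variant. However, shRNAs act mainly on spliced messages in the cytoplasm, and mature full-length SUFU mRNA lacks exon 10a. The shared precursor contains the sequence, but it is nuclear and a poor target, and mammalian cells have no amplification system to spread silencing into shared exons. Substantial loss of the full-length message is therefore unlikely. You can verify this when confirming knockdown by using primers specific to each isoform.

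A 19-nucleotide sequence can also repress unrelated messages through its seed, and hairpin expression and puromycin can stress cells. Your EGFP dishes share the vector burden and selection, though, and two different sequences are unlikely to produce the same Hedgehog effect by accident. Agreement between them would deal reasonably well with that concern.

On your premise, then, the knockdown removes something that supports GLI1 while leaving its repressor in place. The two messages start at similar levels, so you are targeting a substantial share of SUFU transcripts, and four days should allow existing protein to decline and PTCH1 transcription to respond.

You should expect both sets of exon 10a dishes to show a weaker GLI1 band and less PTCH1 mRNA than the EGFP dishes, with SUFU-ΔC reduced and full-length SUFU essentially unchanged. The fall will probably be partial, since knockdown is incomplete and RMS13 expresses GLI1 strongly from an amplified locus, and the more effective hairpin should give the larger drop. That pattern would support a positive role for SUFU-ΔC in Hedgehog signalling in these cells.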